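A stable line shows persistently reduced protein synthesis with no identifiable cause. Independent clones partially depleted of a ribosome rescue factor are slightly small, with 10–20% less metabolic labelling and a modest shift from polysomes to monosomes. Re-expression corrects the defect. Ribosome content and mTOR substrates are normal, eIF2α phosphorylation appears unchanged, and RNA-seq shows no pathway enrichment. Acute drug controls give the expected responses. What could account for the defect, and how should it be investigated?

My best bet is that slow clearance of stalled ribosomes causes a mild, chronic integrated stress response. Rescue argues that the defect is on target, and polysome loss favours reduced loading over slower elongation.

1. Weak activation can leave phospho-eIF2α and ATF4 target transcripts apparently unchanged, and acute controls only prove that large responses are detectable. First measure ATF4 translation by flow cytometry, using an ATF4 upstream open reading frame reporter normalised to GFP from a separate copy of the same promoter. Look for a raised ratio across clones that both re-expression and ISRIB (try 500 nM, 24 hours) reverse. Treat control cells too, and inspect each colour, since falling GFP alone raises the ratio. Then measure labelling after ISRIB and, separately, a GCN2 inhibitor, from hours to about a week. Selective recovery in depleted cells would implicate this route.
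2. Collisions could repress initiation on affected messages through EDF1, GIGYF2 and 4EHP, independently of eIF2α and mTOR. Test whether acute GIGYF2 or 4EHP knockdown restores labelling.
3. Ribosomes could be trapped in unrecycled or inactive 80S complexes, shrinking the working pool despite normal content. High-salt gradients help distinguish vacant 80S, which dissociate, from mRNA-bound ribosomes.
4. The clones may have adapted by growing more slowly. Acute depletion, ideally with a degron, would show whether translation falls before cell size does.

Before these, normalise labelling to total protein or cell size, because smaller cells alone could explain a 10 to 20% difference per cell. Compare depleted, control and rescued cells at matched density across at least four independent experiments.

If these tests are negative, use harringtonine run-off to measure elongation, then monosome and disome profiling to locate stalls, with spike-ins so that normalisation does not hide a global decrease.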